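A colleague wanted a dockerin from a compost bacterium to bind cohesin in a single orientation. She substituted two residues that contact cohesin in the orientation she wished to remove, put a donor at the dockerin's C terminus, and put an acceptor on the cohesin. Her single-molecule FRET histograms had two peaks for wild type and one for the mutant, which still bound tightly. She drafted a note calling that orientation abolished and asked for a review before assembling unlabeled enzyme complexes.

Her conclusion holds only for the labeled mutant. A C-terminal dye meets different surroundings when the dockerin turns around, and it can penalize just one orientation. Wild type may absorb that penalty and still show two peaks, while a modest mutation on top pushes one below detection. Tight binding can persist through the other orientation.

The difference could reverse her claim. As a matter of arithmetic, halving odds of four to one still leaves two thirds of complexes in the supposedly abolished orientation. I recommend the following work, of which the fifth step matters most.

1. Model the dyes in both orientations, and identify sites clear of both interfaces and the substitutions.
2. Set up single-molecule pulling, provided the orientations differ mechanically. Use site-specific tethers, and accept only traces in which a known marker on each partner unfolds.
3. Classify complete traces, since unfolding of a stabilizing domain can make a strong complex break at low force. Confirm that fractions are steady across pulling speeds and that mutations against opposite orientations shift them in opposite directions.
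4. Compare wild-type fractions from pulling and FRET. If FRET underrepresents the targeted orientation, expect it to flatter the knockout.
5. Pull on the mutant both with and without dye, preferably beside both forms of wild type. Wild-type controls alone cannot settle this, because the dye may affect the mutant more strongly.
6. Express each targeted fraction as odds, f/(1−f). Divide labeled by unlabeled odds for the dye bias, and unlabeled mutant by unlabeled wild-type odds for the substitutions' effect.
7. Report the unlabeled mutant's fraction, and move the dye as a further check.

Evidence on the usual size of this bias is thin, so she must measure her own. She should also vary contact time, since brief encounters may favor the faster-forming orientation and her assemblies will stand longer. Meanwhile, her note should allow anything from near zero to nearly the wild-type fraction.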